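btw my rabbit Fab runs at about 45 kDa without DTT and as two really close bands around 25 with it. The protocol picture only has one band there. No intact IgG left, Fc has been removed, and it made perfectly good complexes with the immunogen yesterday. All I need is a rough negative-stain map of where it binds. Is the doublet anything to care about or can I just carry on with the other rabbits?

Carry on with the other rabbits. That's a normal pattern for Fab. Without DTT, the light chain and the heavy-chain fragment (Fd) are held together by a disulfide and run at about 45 to 50 kDa. With DTT they separate, and because they're similar but not identical in size, they can appear as one band or a close doublet around 25 kDa. The gel in the protocol picture probably just didn't resolve them.

With the IgG gone, the Fc removed and good complexes already in hand, you have what you need for a rough negative-stain map, and there's no reason to add a purification step or change the digest.

Use the same conditions for the rest, and keep a little of this prep to run beside them as your reference. The spacing and sharpness of the doublet may vary a bit between animals, which is fine. I'd only revisit a digest if it left substantial IgG near 150 kDa without DTT, or lost much of the 45 kDa band to smaller fragments.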